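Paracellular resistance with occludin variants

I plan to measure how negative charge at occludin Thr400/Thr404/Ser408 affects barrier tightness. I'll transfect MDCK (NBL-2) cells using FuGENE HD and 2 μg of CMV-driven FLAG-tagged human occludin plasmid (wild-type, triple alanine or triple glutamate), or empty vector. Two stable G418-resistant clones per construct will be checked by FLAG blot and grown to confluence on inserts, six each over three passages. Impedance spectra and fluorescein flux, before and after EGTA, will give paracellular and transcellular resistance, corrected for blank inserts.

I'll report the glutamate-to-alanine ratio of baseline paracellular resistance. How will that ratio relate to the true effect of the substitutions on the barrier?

The obvious reading is that the ratio measures the effect of the substitutions, with a value above one meaning that glutamate tightens the barrier relative to alanine. Both variants share the vector, tag and selection, so any general effect of extra occludin or G418 should largely cancel.

What would undo this is a difference in other junction proteins between the particular clones picked, and here that is a substantial risk. Parental MDCK (NBL-2) is a heterogeneous line, containing cells that give tight or leaky monolayers. Their resistances can differ tenfold or more, largely according to claudin-2 expression, whereas changing three occludin residues on top of endogenous occludin would probably have a much smaller effect. With only two clones per construct, one intrinsically tight clone could dominate the ratio. Six inserts over three passages measure each clone more precisely without averaging away its background, and a FLAG blot says nothing about claudins. Impedance and fluorescein would confirm a barrier difference without identifying its cause.

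The ratio will therefore combine the effect of the substitutions with a clonal difference that could inflate, hide or reverse it. To separate them, express the variants inducibly in one subcloned background and compare each line with and without induction, or use several independent pools with matched expression. Check junctional FLAG staining and claudin-1, -2 and -4 levels before attributing a difference to these three sites.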